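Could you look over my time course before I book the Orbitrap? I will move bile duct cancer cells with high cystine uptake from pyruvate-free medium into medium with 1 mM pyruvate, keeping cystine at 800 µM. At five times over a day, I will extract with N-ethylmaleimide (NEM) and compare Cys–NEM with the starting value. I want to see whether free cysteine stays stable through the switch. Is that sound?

A flat trace could tempt you to declare free cysteine stable when it may have fallen. In these cells, pyruvate binds cysteine in an adduct that NEM extraction depletes, so read Cys–NEM as chemically available cysteine. Keep NEM, but add sister wells in plain 80% methanol at each time for the adduct and triose phosphates. Cysteine's irreversible triose phosphate conjugates offer supporting evidence only. Estimate the adduct's share of Cys–NEM by running cysteine pre-reacted with excess pyruvate through both solvents. If that share is substantial and shifts over time, report the adduct separately.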